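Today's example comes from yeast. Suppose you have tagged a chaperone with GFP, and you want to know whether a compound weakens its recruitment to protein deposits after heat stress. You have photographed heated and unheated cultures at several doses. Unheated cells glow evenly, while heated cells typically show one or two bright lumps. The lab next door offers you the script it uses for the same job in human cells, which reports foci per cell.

Before you borrow it, imagine taking half the chaperone out of a lump. How many lumps remain? Still one. The script can separate heated from unheated cultures beautifully, because zero becomes one, and yet overlook partial inhibition.

So measure how big and how bright the deposits are. Outline them, making sure that no size filter discards the largest. Add up their areas within each cell. Then divide their mean fluorescence by the mean in the rest of that cell's cytoplasm, which helps correct for differences in expression. A cell with no deposit has zero area and no ratio, so also report how common those cells are.

Commit to these two readouts from the control images, before you look at the compound. Then compare doses across independent cultures, at more than one time, since recruitment may merely be delayed. Smaller, fainter deposits in similar numbers support reduced recruitment, provided the cells are healthy and the underlying aggregates haven't changed.

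The direct evidence is thin and comes from parkin in human cells, so check that milder heating gives you intermediate values.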